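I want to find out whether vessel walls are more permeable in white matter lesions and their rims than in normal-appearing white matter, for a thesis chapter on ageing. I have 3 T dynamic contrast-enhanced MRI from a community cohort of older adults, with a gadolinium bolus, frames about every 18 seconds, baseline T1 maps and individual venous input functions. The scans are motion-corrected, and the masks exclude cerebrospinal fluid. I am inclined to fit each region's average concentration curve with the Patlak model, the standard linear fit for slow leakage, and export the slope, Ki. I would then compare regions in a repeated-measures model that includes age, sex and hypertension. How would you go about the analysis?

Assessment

Patlak suits slow leakage provided that little tracer returns to the blood during the scan. With a nearly intact barrier, interstitial concentration stays well below plasma concentration, so that assumption is reasonable. Your 18-second frames will sample the first pass coarsely, but the slope depends mainly on the later, slowly changing curve.

Lesions tend to be poorly perfused, which might seem to limit uptake. However, white matter plasma flow is around 0.1 mL per mL of tissue per minute, while leakage is a hundred to a thousand times smaller. Even halving flow would barely alter Ki.

That means Ki approximates permeability multiplied by vessel surface area per volume of tissue, and here the difficulty appears, because your question concerns the walls themselves. Lesions can have fewer perfused vessels, and their rims may differ again, although results are mixed across labs on whether these regions hold more or less plasma than normal-appearing tissue. Walls that are 40% more permeable, with 30% less surface, give 1.4 times 0.7, or essentially unchanged Ki. Equally, a rim with more vessel surface would look leakier with identical walls. Adjusting for age, sex and hypertension cannot remove this difference between regions within one person.

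The Patlak intercept helps, because it estimates plasma volume, vp. For cylindrical vessels, surface area is twice the volume divided by the radius, so Ki/vp is proportional to permeability divided by radius. The ratio therefore accounts for the amount of vasculature, provided that vessel calibre is similar across regions, although it becomes noisy when vp is small.

I would keep Patlak and your repeated-measures model, but export the intercept too and compare Ki, vp and Ki/vp together. I am confident that Ki alone risks misrepresenting wall permeability, though I cannot say by how much in your cohort. Describe Ki as leakage per volume of tissue, and the ratio as an approximate permeability index that assumes similar calibre. A higher ratio in lesions or rims would then support leakier walls, whereas Ki moving in proportion to vp could simply reflect how much vasculature each region contains.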